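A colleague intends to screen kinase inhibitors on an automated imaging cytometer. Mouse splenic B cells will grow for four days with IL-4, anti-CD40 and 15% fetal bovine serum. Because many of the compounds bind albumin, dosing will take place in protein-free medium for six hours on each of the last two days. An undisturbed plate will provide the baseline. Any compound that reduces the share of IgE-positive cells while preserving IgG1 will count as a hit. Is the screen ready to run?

Scoring against an undisturbed plate, with IgG1 as the specificity control, is routine, but here it could make inactive compounds into hits. The dosing schedule itself lowers IgE switching in these cells and leaves IgG1 nearly intact. Taking away fetal bovine serum takes away glucocorticoid activity that supports the IgE switch, even with both stimuli present.

The main revision is to put 100 ng/mL corticosterone or dexamethasone in both dosing periods, alongside 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40. Wash the cells and return them to serum medium each time. Although 2% B-27 gives a full rescue, its albumin makes it a poor fit for these compounds.

Either steroid restores IgE switching without protein, though the level need not equal that on the undisturbed plate. The baseline should therefore come from vehicle wells that receive the same protein-free periods, washes and steroid dose as the compound wells. Add those wells to every plate, and call hits against them.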